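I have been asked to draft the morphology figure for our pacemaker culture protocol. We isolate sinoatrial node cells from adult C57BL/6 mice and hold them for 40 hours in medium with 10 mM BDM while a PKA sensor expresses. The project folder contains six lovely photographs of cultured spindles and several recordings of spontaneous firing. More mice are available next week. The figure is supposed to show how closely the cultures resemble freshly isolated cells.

The usual figure pairs a handsome cultured cell with a fresh one, but that only proves a good cell exists. In BDM, I should expect the population to shorten and round up, as it does without supplement, while a few cells stay photogenic.

I will split each new isolation among BDM, no supplement and 20 µM (S)-nitro-blebbistatin, which should preserve both length and spindle fraction. Ordinary blebbistatin at about 6.5 µM preserves length, but loses some spindles and adds fluorescence.

Most importantly, I need random, wide fields at 0 and 40 hours. Spindle percentage is 100 × elongated cells / all cells, including rounded ones. I will also report cells per field, to catch detachment, and midline length, stating whether rounded cells count.

About three pilot isolations will let me size the experiment to detect a decline in BDM. Both axes will start at zero. Results differ between laboratories, so the caption must wait until I have checked the direction and size of the change here.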